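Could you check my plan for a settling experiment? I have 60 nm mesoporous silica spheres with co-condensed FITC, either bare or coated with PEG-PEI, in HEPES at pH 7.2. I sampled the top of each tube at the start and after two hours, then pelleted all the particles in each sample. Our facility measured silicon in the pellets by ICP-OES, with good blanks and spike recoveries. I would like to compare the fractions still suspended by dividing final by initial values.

Go ahead with those ratios. This pair of materials causes trouble when fluorescence stands in for mass, because PEG-PEI can strongly dim embedded fluorescein in neutral buffer. Your values come from elemental silicon, so dye brightness never enters the calculation.

Subtract the procedural blank, apply any dilution factors, and divide each tube's two-hour silicon concentration by its starting concentration. Average the fractions across independent tubes and report their spread. The formulation with the higher fraction stayed better suspended at your sampling depth, and no further calibration is needed.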